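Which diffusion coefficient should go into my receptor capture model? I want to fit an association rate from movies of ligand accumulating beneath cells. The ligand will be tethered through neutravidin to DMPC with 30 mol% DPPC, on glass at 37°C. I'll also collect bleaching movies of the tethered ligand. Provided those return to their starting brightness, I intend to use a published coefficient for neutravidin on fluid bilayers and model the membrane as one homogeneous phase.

Borrowing a fluid-bilayer coefficient after seeing full recovery is the usual shortcut, but it confuses how much ligand moves with how fast it moves. Neutravidin on your mixture recovers completely while diffusing around 15% more slowly. To the extent that delivery limits accumulation, your fit would blame that delay on slower binding.

Fit the time course of your bleaching movies for both diffusion coefficient and mobile fraction. Do the same for coated DMPC at 37°C, matching glass, anchor fraction and fluorescent loading. Use replicates, and report any shortfall larger than their scatter.

Homogeneity is a separate assumption. On a wafer, this apparently uniform mixture develops features smaller than 300 nm when neutravidin binds. The evidence is thin, their nature is unknown, and they may or may not form on glass. If your rate depends on ligand being evenly distributed at that scale, check your surface by atomic force microscopy before and after coupling.

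Fit the association rate using your measured coefficient, and list homogeneity as an assumption unless those images support it.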